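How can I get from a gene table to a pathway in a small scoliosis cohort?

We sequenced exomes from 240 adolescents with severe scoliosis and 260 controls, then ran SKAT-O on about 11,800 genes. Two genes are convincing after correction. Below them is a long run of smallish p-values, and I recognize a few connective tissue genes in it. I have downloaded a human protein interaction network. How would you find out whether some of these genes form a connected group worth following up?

Best answer:

You can use HotNet2, provided you take care over which genes get heat. Think of it as a sieve for your candidates. It will hardly ever pull in a gene you left cold, and its mistakes are mostly unrelated genes that ranked well by luck. You want a list that reaches beyond your two hits yet stays short.

Start by ordering all m p-values, smallest first. Calculate m × p(j)/j at each rank j. A gene's q-value is the lowest of those numbers at its own rank or any later one.

Next, keep the genes that appear in your network and have q < 0.5. Yes, I mean one half. You will probably have fewer than 20, in which case simply use the 20 network genes with the lowest p-values. Don't be put off by their poor q-values, because connectivity helps sort the real ones from the rest. Set their heat to −log p, set every other gene to zero, and run it.

The familiar 0.05 cutoff would leave you roughly where you are now, if the program ran at all on so few genes. Using the top 50 or 100 can leave you with more wrong genes than right ones. You may also see advice to cut where the local false discovery rate curve bends, but on data like yours that can either miss most of the signal or flood the output.

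You will get results for four δ thresholds. Publish all four and point out the recurring genes. Look at each member's variants even if its subnetwork is significant, and report your two hits separately if they are isolated.

This advice has only simulation behind it, with causal genes clustered in the network. To see what chance produces in your cohort, shuffle case status repeatedly and redo the testing, selection and diffusion each time.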